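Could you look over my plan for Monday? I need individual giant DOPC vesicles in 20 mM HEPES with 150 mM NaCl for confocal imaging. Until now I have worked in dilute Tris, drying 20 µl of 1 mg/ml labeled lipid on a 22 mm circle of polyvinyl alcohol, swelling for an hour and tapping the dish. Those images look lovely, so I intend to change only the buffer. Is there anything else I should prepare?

Change the loading and the harvest too. At that salt concentration, vesicles swell as crowded hemispheres attached to the film, so the tap that worked in Tris will release packed clusters. Start with just 5 µl of your stock, spread evenly. After swelling in 1 ml, gently pipette 200 µl up and down just above the surface. Do not tap, and skip sonication, which gives smaller, damaged vesicles. Transfer with a cut tip to a beta-casein-coated chamber. This load rests on qualitative imaging, so lower it if you see bunches.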